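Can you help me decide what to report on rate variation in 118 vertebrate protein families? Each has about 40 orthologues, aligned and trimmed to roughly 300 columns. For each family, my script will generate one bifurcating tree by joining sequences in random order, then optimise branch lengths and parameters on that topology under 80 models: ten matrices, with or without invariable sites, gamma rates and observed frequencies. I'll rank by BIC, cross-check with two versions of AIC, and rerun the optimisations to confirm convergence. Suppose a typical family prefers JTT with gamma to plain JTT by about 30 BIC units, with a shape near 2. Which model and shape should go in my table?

A gamma model gains likelihood when some columns appear to need more substitutions than others, and that depends on the tree. A reasonable approximate tree usually changes model selection little, but joining sequences in random order gives an essentially random topology, which optimising branch lengths cannot repair.

Even if every site evolved at the same rate, a single substitution inherited by a large clade would need many independent changes once its members were scattered. A substitution in one sequence would still need only one. This exaggerates differences between columns, and gamma absorbs the excess. Thirty BIC units corresponds to about 18 log-likelihood units, or only 0.06 per column, so the artefact could readily supply the entire preference and a shape near 2. Both AIC variants and the convergence checks would agree because they share the wrong tree.

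Neither the model nor the shape should enter the table yet. Real rate variation is likely, but this result cannot establish or measure it. Infer each topology by maximum likelihood, or at least neighbour joining, then repeat the 80 fits and report those winners and shapes. Simulating equal-rate JTT alignments on the inferred trees and running the original script would show how much spurious support it produces.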